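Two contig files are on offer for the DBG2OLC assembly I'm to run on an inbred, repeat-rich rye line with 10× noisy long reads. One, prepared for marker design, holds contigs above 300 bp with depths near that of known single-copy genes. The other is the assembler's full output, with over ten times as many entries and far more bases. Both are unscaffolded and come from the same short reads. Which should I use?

The larger file feels safer, but these sequences will be used to recognise where other sequences belong. For that kind of task, specificity can count for more than completeness. A clue found everywhere invites wrong pairings, and a faulty or very small clue contributes little.

DBG2OLC looks for long reads that share contigs. The full file adds very deep entries, probably collapsed rye repeats, along with shallow errors and scraps. Choosing it to preserve sequence could actually leave me with less sequence, in more pieces. Whatever the smaller file omits can still enter through the long reads.

I'll favour the marker file, provided its limits suit this job. To check, I'll plot depth against length for the full output and see where the long contigs form their single-copy band. I want contigs over about 300 bp and from roughly half to 1.5 times the band's centre, and I'll redo the selection if the marker limits were much tighter. Giving up most contigs and about 40% of their bases is compatible with a longer and more contiguous result. Since that rests on a single animal genome, I'll also run the full file under the same settings, with `LD 0`, and compare N50, length and BUSCO recovery.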